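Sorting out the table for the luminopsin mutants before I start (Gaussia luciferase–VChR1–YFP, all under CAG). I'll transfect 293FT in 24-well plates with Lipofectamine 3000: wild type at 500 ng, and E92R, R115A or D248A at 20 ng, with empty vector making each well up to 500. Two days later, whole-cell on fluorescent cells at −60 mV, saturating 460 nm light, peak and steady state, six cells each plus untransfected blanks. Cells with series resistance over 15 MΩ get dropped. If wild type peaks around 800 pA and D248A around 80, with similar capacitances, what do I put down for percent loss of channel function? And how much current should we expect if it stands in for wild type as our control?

I picture a cell in the D248A well taking up about as much DNA as one in the wild-type well, but only 4% of it encodes the channel. Empty vector evens out the transfection without supplying any opsin. For two days, that cell makes protein from roughly 25-fold fewer templates. Choosing fluorescent cells favours the better expressers, and wild-type expression may plateau, so the protein gap could be smaller than 25-fold, but tenfold is entirely plausible. Saturating light only opens the channels present, and similar capacitance only tells me the cells are similarly sized.

The arithmetic gives 90% less current, yet a fully functional channel at this dose could also give about 80 pA. Strict proportionality would predict just 32 pA from wild type at 20 ng.

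Could the mutation itself reduce folding or surface delivery? It could, and D248A may well impair gating too, but neither effect can be separated from the large dose difference already built in.

I would enter percent loss of function as not determinable, recording only 80 pA at 20 ng versus 800 pA at 500 ng. Nor can I promise 80 pA as the control's current. At 500 ng it would probably pass considerably more, possibly hundreds of picoamps and even as much as wild type. I would transfect all constructs at the same dose, ideally the one intended for the control, and compare current density against membrane YFP at fixed imaging settings before calling D248A inactive.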